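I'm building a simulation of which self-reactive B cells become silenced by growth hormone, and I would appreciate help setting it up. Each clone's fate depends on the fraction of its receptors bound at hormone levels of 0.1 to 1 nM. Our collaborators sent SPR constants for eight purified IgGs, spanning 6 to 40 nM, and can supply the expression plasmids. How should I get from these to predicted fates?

Those constants come from purified IgG binding at a sensor chip. Membrane receptors can rank differently, even with monomeric hormone, so your simulation could silence the wrong clones. The evidence is too sparse to supply a correction factor.

Have your collaborators express each receptor on B cells and gate on equal surface levels by Fab staining. They should titrate hormone from 0.1 nM to saturation with quick, uniform washes, subtract background, and normalize to the plateau. Chasing labeled hormone with excess unlabeled hormone gives koff and indicates losses during washing. Build your predictions on these cellular occupancies and dissociation rates.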